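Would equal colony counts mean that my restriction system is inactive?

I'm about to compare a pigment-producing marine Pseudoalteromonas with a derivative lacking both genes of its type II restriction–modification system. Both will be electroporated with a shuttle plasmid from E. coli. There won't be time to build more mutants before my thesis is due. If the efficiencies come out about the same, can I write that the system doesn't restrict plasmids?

No. Equal counts would show only that the deletion has no net effect. Your derivative also lacks the methyltransferase, and in a bacterium where that enzyme represses a methylation-dependent nuclease, a newly active defence can cancel the benefit of losing the old one.

You can look for this in your strain without making another deletion. Isolate the shuttle plasmid from the derivative, its parent and E. coli, making independent preps of each. Put equal amounts into the derivative and compare transformants per microgram.

If all three behave alike, your planned comparison is probably sound for that plasmid, provided that it has unprotected recognition sites. If the E. coli prep alone lags, another restriction–modification system is among the candidates. If the derivative's prep clearly beats the parent's, suspect a nuclease that targets methylated DNA.

Follow up a second barrier by making competent cells that express the methyltransferase, plus empty-vector controls. Repression shows up as improved transformation with methylated plasmid, while the derivative's own works well in both.

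Should you find such a barrier, or run out of time to look, report the net change, call the system's own contribution undetermined, and propose an endonuclease-only deletion as the next experiment.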